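# Measuring Sigma-1 receptor oligomers on native blots

## The top region is background

Native blots of human ARPE-19 RIPA lysate, loaded at 60 µg and probed with antibody sc-137075, show three regions. The top one resembles a large Sigma-1 receptor complex, but it is about as strong in knockout cells and is essentially non-specific. Counting it as oligomer inflates the oligomer fraction.

The same antibody gives one clean band after SDS-PAGE, so denaturing blots can be read as usual, but they cannot validate native bands. The background's source is unknown. Whether it occurs with other antibodies, other cells or milder detergents is not established. Real oligomers can be very large, so position alone does not identify background.

The middle region contains receptor oligomers. The lower contains protomers and possibly dimers. The antagonist BD-1047 shifts signal from the lower region to the middle.

## Preparing the native blot

1. Treat intact cells with vehicle or 2 µM BD-1047 for three hours.
2. Lyse in RIPA (25 mM Tris-HCl pH 7.6, 150 mM NaCl, 1% NP-40, 1% deoxycholate, 0.1% SDS) with protease inhibitors. Spin at 20,000 × g for 20 minutes at 4 °C.
3. Load unheated lysate on a 4–16% native gel. Use 25 µg to reduce background, or 60 µg for stronger oligomer bands.
4. Run in 0.5× TBE at 100 V for 4–5 hours at 4 °C.
5. Transfer to PVDF at 300 mA for two hours. Probe with sc-137075 at 1:1,000 overnight at 4 °C, then anti-mouse HRP.

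## Calculating fractions and drug effects

A workable measure uses middle intensity O and lower intensity P from the same lane. The oligomer fraction is O/(O+P), and the protomer fraction is P/(O+P). These describe extracted receptor, not necessarily its proportions in living cells.

An agonist alone at 2 µM may show no clear effect. One workable test, though not proven better, is to co-incubate 50 µM agonist with 0.05 µM BD-1047. Look for a smaller oligomer fraction than with BD-1047 alone, using PRE-084 as a positive control.

## Deciding whether your top region counts

Run wild-type and knockout lysates, with and without BD-1047, on one native gel at your usual load, avoiding saturated exposures. If the top persists unchanged in the knockout, exclude it. If it disappears, count it as receptor-dependent. If it only weakens, treat it as mixed and lower the load or change antibody.

Without a knockout, assign the regions provisionally from the BD-1047 shift and quantify only the middle and lower ones.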